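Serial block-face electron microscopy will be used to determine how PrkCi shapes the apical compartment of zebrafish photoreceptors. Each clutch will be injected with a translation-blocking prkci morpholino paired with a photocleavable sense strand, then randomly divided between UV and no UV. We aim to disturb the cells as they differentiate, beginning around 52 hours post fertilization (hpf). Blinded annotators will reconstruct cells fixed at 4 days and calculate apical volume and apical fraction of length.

The conventional schedule would put UV just ahead of differentiation, which risks spending weeks reconstructing normal cells. Exposure at roughly 42 hpf or later produces little or no phenotype at 4 days, although support for this is informal and the reason is unknown. We will proceed as follows.

1. Embryos will be irradiated at 30 hpf, when uncaging lowers the apical fraction by over half. Exposure will last at least 20 minutes, because the adequacy of 10–15 minutes is unproven.

2. We will embed spare larvae, expecting only about a quarter of the rods to remain. We will not add prkcz morpholino, since the combination eliminates nearly all rods.

3. Comparisons will be made within clutches against the injected, unexposed group, which shares any cage leakage. Survey sections at 4 days must show smaller apical domains, preserved layering and enough cells to reconstruct.

4. Siblings will be reserved for PrkCi immunostaining. No negative finding will be accepted without evidence of depletion.

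5. If rod loss makes this schedule unusable, we will irradiate at 30 and 42 hpf, each with and without pigment suppression, and stain 10 and 22 hours afterward beside unexposed controls. Slow depletion at both ages would support a long lead. Depletion after late exposure only in unpigmented embryos would prompt us to improve illumination. Rapid depletion, with a phenotype confined to early exposure, would suggest an earlier developmental function.

6. Should depletion prove slow, we will pilot 24, 30, 36 and 42 hpf and adopt the latest effective time, recognizing that this may bring no advantage.

Unless those checks justify a change, microscope time will go to clutches irradiated at 30 hpf that pass the survey.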